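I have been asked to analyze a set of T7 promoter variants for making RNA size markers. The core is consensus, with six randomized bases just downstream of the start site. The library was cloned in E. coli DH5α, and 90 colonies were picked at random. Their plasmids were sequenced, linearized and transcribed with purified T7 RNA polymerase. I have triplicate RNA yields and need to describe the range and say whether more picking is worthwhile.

First I need to establish whether these promoters were firing while the colonies grew. Near-optimal promoters read by the host polymerase can prevent most transformants from forming colonies, even with weak translation. The survivors then understate the maximum and can be rich in motifs that reduce transcription. If that were possible here, I would compare colony yield and sequence composition with low-activity and promoterless libraries.

But DH5α has no T7 polymerase, and its own enzyme does not recognize T7 promoters. The activity I am ranking began only in the reaction tube, so it could not have decided which clones I received.

I will treat the 90 as an ordinary random sample. I will normalize yields to template input, average the triplicates, and report the median, spread and observed range. Ignoring ties, another pick has a 1/(n + 1) chance of beating the current best, which is 1 in 91. Doubling the screen gives about even odds of some improvement. For making markers, retesting the best five should do.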